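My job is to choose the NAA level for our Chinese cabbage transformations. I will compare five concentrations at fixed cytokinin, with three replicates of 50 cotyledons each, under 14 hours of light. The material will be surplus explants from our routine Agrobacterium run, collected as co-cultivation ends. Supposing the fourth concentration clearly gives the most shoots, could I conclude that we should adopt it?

I would be carrying an optimum from a pilot into production. That goes wrong when the pilot leaves out a stress that changes what the material needs. With this crop, infection depresses regeneration and raises the NAA optimum, so a medium chosen on clean cotyledons can leave inoculated ones short of auxin.

Such an error requires a difference between the tissue tested and the tissue used. Mine will have had the same germination, dip and co-cultivation as the production explants, so any shift will already be in the counts.

The ordinary reading therefore holds. I will count at 25–30 days and divide shoots by explants for each replicate. If the fourth concentration clearly leads, it is the best of those tested for our infected tissue, and I will adopt it.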